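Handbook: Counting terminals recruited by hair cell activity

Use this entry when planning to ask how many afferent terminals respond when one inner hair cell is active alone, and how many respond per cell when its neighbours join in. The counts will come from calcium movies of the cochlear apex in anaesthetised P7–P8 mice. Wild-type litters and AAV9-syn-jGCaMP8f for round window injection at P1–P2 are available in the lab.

1. Breed Snap25-GCaMP6s pups, or cross floxed GCaMP6f with NeuroD1-Cre. This choice matters most, because a terminal counts as recruited only when you detect its transient. The virus yields about tenfold fewer detected transients, as far as a comparison across lines can tell, so it could make recruitment look much sparser.

2. Fix the imaging and detection settings across pups. Otherwise, a change in sensitivity could pass for a change in recruitment.

3. Count responding terminals per hair cell for each isolated or coordinated episode. Call the result detected recruitment, since the share of real events that even a transgenic reporter captures is unknown.

4. Before admitting any viral movies, plot each terminal's event rate against its resting brightness and noise. Faint expression hiding small events is the main suspect for the shortfall, though it is unproven.

5. Compare those movies with a few age-matched transgenic recordings made with identical settings, with and without any 200 ms minimum duration. That rule might reject fast jGCaMP8f signals. Accept added events only if they clearly exceed noise.

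Base the recruitment counts on the transgenic pups.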